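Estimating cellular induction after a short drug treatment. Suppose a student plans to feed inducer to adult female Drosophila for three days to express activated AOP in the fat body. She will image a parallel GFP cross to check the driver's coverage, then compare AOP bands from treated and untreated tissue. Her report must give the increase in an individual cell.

An evenly green tissue does not establish even induction of another protein. Activated AOP builds up strongly in only about a quarter of these nuclei, presumably through variation downstream of the driver. Homogenising the tissue blends those cells with the rest.

The student should immunostain AOP in several treated and untreated flies, measure every nucleus marked by DAPI, and determine what proportion exceeds the controls. Unless the cells brighten together, she should report that proportion and their intensities, and describe the band ratio as an average across the tissue.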